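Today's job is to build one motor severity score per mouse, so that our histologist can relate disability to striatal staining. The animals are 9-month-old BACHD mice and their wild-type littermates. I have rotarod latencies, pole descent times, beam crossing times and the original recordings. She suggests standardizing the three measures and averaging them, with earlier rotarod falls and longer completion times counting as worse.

That scoring could rank our most impaired animals as healthiest. BACHD mice aged 2 to 12 months, like young N171-82Q mice, can beat controls down a pole while doing badly on the rotarod, and BACHD beam crossings can be quick but clumsy. The components could cancel out.

I will count slips and slides from the recordings, build the score from those errors and rotarod performance, and show times alongside it. Direction depends on model, age and task, and laboratories disagree, so I will first plot our times against errors by genotype.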